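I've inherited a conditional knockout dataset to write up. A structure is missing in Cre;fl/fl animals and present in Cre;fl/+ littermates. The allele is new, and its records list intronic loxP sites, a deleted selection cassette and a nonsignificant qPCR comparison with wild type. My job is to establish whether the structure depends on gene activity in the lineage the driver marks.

These animals inherit their engineered alleles in every cell, and Cre acts only later, in some cells. That gives me two routes to the same data. Either excision destroys the structure, or the insertions already cripple the gene and my controls are protected by their wild-type copy. The records can't separate these, since introns can hold regulatory elements and a short amplicon can persist without protein.

Above all, then, I need Cre-negative fl/fl animals. I'll score them with stage-matched wild types and both Cre groups, and detect RNA and protein on neighboring sections before the structure vanishes, checking the antibody against paralogs. I'll also see whether a Cre-free heterozygote intercross yields a quarter homozygotes, and look for null traits elsewhere.

If their protein and anatomy are normal, I can argue for the lineage, once a reporter has mapped it. If they're intermediate, only the worsening belongs to Cre. If they're just as affected, I'll write up a constitutive hypomorph and leave the location open. I don't know how common that is, so I have to look.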